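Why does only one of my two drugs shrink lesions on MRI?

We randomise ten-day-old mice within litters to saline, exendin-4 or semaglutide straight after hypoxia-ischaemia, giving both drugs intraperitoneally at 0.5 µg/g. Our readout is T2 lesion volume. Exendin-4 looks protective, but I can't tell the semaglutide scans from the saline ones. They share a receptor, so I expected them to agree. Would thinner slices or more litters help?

Most people would try sharper images or more animals, but neither removes a side effect. At your dose, semaglutide can make injured pups hypoglycaemic for a day or longer, sometimes fatally, while exendin-4 spares them. Low glucose worsens brain injury, so an accurate scan may show no net benefit.

Measure blood glucose in injured pups from every arm before injection and 30 minutes, 2 hours and 24 hours afterwards. Also count, by arm, those that died before scanning.

If glucose drops, run saline, 0.5 µg/g semaglutide and 0.25 µg/g semaglutide as single injections, each with and without oral glucose. Start at 2 mg/g and remeasure to see whether more is needed. Smaller lesions with the original dose plus glucose than with saline plus glucose would support masked protection. Check temperatures back in the nest, since cooling also shrinks lesions.

This explanation is probable but unproven, and rests on a single mouse strain. If your readings stay normal, turn to exposure, timing and sample size.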